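A measurement can survive a specimen's destruction if it needs just one durable part. My reading supplies an example. Collagenase chops collagen IV into fragments that ordinary mass spectrometry searches miss, yet the protein still gives a prominent signal in digested tissue membranes. Its end regions resist cutting and probably account for this.

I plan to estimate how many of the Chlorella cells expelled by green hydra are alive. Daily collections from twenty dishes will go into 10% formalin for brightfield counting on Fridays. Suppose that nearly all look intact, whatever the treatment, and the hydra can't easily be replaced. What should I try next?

My algae also undergo destruction before measurement, with formalin as the enzyme and dye exclusion as the possible durable part. Assuming it gone could cost me a repeat experiment, while trusting shape could hide deaths.

Coral symbionts, the Symbiodiniaceae, reportedly remain golden-brown in trypan blue if alive when fixed in 10% formalin, and turn blue if already dead. The evidence is sparse and the cause unknown, so for Chlorella this is only a suspicion. I'll fix healthy cells, heat-killed cells and an equal mixture, match the storage time, and try 0.16% dye for five minutes. Only if healthy cells stay green, killed cells turn blue and the mixture reads about half will I score my fixed collections by dye.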